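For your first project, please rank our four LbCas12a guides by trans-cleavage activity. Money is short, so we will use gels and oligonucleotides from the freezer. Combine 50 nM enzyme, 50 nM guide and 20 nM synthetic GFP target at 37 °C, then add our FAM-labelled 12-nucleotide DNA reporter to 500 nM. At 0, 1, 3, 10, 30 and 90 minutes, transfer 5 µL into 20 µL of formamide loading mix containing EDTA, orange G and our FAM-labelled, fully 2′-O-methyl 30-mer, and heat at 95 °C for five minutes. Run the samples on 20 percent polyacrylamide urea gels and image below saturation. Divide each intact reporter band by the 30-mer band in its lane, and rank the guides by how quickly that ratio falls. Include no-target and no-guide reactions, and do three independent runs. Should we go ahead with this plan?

The ratio is only useful if the 30-mer stays constant, so I first ask whether activated Cas12a could attack it. That looks very unlikely, because it is fully 2′-O-methylated and meets the enzyme only in formamide and EDTA, which should stop cleavage promptly. It corrects for gel loading but not for error in the 5 µL transfer, which should appear as scatter across the three runs.

Could I mistake products for intact reporter? A 20 percent urea gel should separate a 12-mer from its shorter fragments and put the standard well above both. Heating in formamide should disrupt chance pairing, orange G should interfere little with FAM imaging, and unsaturated exposures keep the ratio meaningful. Nuclease contamination in the old stocks would show in the no-target or no-guide reactions, and degraded reporter would show at time zero.

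I am less sure of the speed. With at most 20 nM active complex, clearing the reporter takes at least 25 turnovers per enzyme, which I would expect to need minutes to tens of minutes. Two very good guides could both be nearly finished at one minute, but that would be an obvious tie, and I see no reason to dilute in advance and risk losing the slow ones. Differences in guide loading or target recognition may also contribute to the curves, although those are reasonably part of how well a guide drives trans-cleavage under these conditions.

Yes, I would go ahead unchanged, running the six time points with both controls three times and ranking the guides by how quickly the reporter-to-standard ratio falls.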